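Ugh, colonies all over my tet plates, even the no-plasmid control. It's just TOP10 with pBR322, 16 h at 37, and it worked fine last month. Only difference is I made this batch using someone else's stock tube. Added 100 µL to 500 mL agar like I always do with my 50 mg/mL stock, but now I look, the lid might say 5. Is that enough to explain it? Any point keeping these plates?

Yes, that would explain it. A 5 mg/mL stock gives you 1 µg/mL instead of your usual 10, low enough for plasmid-free TOP10 to grow. Don't use these plates for selection.

1. Ask the owner about the tube's concentration and age. If it is 5 mg/mL, you need 1 mL per 500 mL of agar. If it really is 50, suspect degraded stock or agar that was too hot.
2. Repour with your own or fresh stock, adding it once the agar is at 50 to 55°C. Store the plates dark at 4°C and use them within about two weeks.
3. Streak plain TOP10 and a known pBR322 strain on an old and a new plate. If plain TOP10 grows only on the old one, it was the batch. If it grows on both, suspect contaminated competent cells and try a fresh lot.

You may not need to repeat the transformation. Since intact pBR322 also confers ampicillin resistance, plate any leftover recovery mix on 100 µg/mL ampicillin, or streak a sweep of the colonies onto it.

If you need plates today and the stock is confirmed as 5 mg/mL, spread 45 µL, diluted to 200 µL in sterile water, on each unused 25 mL plate and allow a few hours to diffuse. That gives roughly 10 µg/mL.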